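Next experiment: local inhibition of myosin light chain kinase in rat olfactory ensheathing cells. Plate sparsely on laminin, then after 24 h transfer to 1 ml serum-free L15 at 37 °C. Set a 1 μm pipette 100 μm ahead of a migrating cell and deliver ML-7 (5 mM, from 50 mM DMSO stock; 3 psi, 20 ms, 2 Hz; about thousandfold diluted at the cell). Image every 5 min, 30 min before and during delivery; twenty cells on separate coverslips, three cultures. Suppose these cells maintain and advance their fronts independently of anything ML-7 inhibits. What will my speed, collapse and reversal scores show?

A 1 μm pipette pulsed at 3 psi for 20 ms ejects a tiny volume, roughly of the order of a picolitre. The jet slows rapidly in the bath, and repeated pulses build a fairly steady diffusion gradient within minutes. With thousandfold dilution, the cell's front sees about 5 μM ML-7 and its rear somewhat less.

Could the solvent or the puffs collapse a front on their own? Diluting the 50 mM stock to 5 mM leaves 10% DMSO in the pipette, but only about 0.01% at the cell, a tenth of the 0.1% routinely tolerated in culture. Accumulation is negligible too, because 3,600 pulses over 30 min add roughly a few nanolitres to 1 ml. Mechanical disturbance would need a much closer or wider tip, or stronger pulses. At a hundred tip diameters away, the remaining flow is too weak to peel back a lamellipodium attached to laminin. Neither should move the scores.

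If the front is maintained and advanced independently of anything ML-7 inhibits, the cells will therefore keep migrating much as they did before delivery.

**Speed:** The six intervals during delivery should resemble the six before it. Individual cells will speed up or slow down, but across the twenty cells the during-to-before ratio should centre near 1, with no consistent shift among the three cultures.

**Collapse:** Leading lamellipodia should stay spread and keep advancing. These cells change shape spontaneously, so an occasional retraction will be scored, at about the baseline frequency and with no clustering after the puffs begin.

**Reversal:** Few or no cells should reverse, again matching the baseline period. Most will keep their original front and carry on towards the pipette.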